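An enzymologist naturally assumes that a product of the predicted length is the predicted product. Yet reverse transcriptase, expected to move from its first template onto an added acceptor, can move onto another first template and make something equally long. The band then overstates the intended reaction. Any band may collect signal from several sources, which matters for requests to our facility such as this one.

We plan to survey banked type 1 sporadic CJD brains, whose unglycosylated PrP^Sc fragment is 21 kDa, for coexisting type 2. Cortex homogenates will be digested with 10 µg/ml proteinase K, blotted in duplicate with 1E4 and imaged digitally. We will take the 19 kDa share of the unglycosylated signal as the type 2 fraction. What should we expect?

Expect a figure that may be much too high. You would credit everything of one size to the species you seek, as the enzymologist credits everything to the acceptor. Here too, the starting material can supply the imitation: at 5–10 µg/ml, type 1 alone can give a 19 kDa band with 1E4, as can protease-sensitive abnormal PrP. This downward shift on underdigestion probably reflects the antibody's preference for a short, weakly resistant fragment. Pure cases could therefore be reported as mixed.

The enzyme products are told apart by sequencing, but yours must be distinguished by protease resistance. Please run 0, 5, 10, 25, 50 and 100 µg/ml for an hour at 37 °C, with parallel 3F4 blots. Interpret only doses above 25 µg/ml at which type 1 and type 2 controls are correct and non-CJD brain is blank. Suspect a mixture only when both bands persist there.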